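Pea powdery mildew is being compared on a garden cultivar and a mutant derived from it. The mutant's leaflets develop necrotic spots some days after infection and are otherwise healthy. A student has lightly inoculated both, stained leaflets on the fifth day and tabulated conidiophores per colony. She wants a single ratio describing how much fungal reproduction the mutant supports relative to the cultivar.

Let r(t) be the rate of conidiophore production per mm² of living leaf, and let f(t, d) be the fraction alive at time t after dose d. In a simple model, the count per area at harvest T is

N = ∫₀ᵀ r(t) f(t, d) dt.

Suppose both genotypes share r at a given dose. Their counts then diverge only after the mutant's f falls. A light dose can hold f near one throughout five days, giving a ratio near one even for a resistant mutant.

The student should therefore raise both d and T. She should inoculate the genotypes together at approximately 100 conidia/mm² and stain at seven days, or about three days after spotting begins. Colonies will be confluent, so N = mature conidiophores ÷ total sampled area. Random fields must include necrotic tissue, or f drops out of the measurement. The desired ratio is mean mutant N over mean cultivar N, averaged across plants. Her sparse assay remains the early-growth comparison.

The model assumes that necrosis limits reproduction, which is unproven, and the settings are borrowed from Arabidopsis. Scoring 1, 20 and 100 conidia/mm² by area on both days would separate dose from timing in pea.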